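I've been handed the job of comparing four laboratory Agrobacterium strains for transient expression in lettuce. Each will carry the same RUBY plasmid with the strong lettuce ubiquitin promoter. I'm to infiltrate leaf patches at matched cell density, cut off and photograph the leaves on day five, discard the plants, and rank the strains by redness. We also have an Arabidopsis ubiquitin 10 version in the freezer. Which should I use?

I should use the strong cassette, since I want clear color within days. I would hesitate if I were regenerating stable lettuce lines for seed, because uniformly deep red primary transformants can look healthy and still give very few selfed progeny. But these leaves come off on day five, and nothing is regenerated or bred. Fertility has no bearing on the ranking, and a weaker promoter could make faint patches harder to score. I'll put the lettuce ubiquitin plasmid into all four strains and compare redness as planned.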